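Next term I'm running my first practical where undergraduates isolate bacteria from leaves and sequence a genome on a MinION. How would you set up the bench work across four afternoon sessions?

I'd use the sessions for plating, purifying, extracting DNA and sequencing, a week apart, with students in pairs and one barcoded isolate per pair.

In session one, shake about 1 g of leaf in 10 ml sterile PBS and spread 100 µl of neat to 1:1,000 dilutions on R2A. Add leaf prints for fun. Cycloheximide at 50 to 100 µg/ml suppresses fungi, but it is toxic, so have staff prepare the plates. Incubate at 22 to 25°C, which suits leaf bacteria and is less favourable to human pathogens, and agree the handling of unknown isolates with your safety officer.

In session two, each pair streaks two or three colonies and does a Gram stain or KOH test. Favour vigorous, non-slimy Gram negatives, which lyse easily. Staff should check purity, restreak if needed, and start broths one or two days before the next class.

In session three, extract DNA from 1 to 2 ml of culture with a column kit, including RNase and, for Gram positives, 30 minutes of lysozyme. Quantify by Qubit, since NanoDrop often overestimates, and aim for at least 20 ng/µl. The following week gives you time to redo failures.

In session four, use the Rapid Barcoding Kit with the current protocol's input, typically about 200 ng per sample. Students barcode their DNA, then a demonstrator pools, cleans up and loads. Twelve 5 Mb genomes at 50x need 3 Gb, which a good flow cell should deliver in a day or two. Let students practise loading on a spent flow cell, as air bubbles destroy pores. Assemble afterwards with Flye, using Galaxy if they lack command line experience.

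If staff time is short, provide grown leaf plates in session one, move everything forward, and use session four for analysis. For just one genome, a Flongle may suffice, if available. Either way, rehearse the whole thing once and keep that DNA and those reads as backups.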